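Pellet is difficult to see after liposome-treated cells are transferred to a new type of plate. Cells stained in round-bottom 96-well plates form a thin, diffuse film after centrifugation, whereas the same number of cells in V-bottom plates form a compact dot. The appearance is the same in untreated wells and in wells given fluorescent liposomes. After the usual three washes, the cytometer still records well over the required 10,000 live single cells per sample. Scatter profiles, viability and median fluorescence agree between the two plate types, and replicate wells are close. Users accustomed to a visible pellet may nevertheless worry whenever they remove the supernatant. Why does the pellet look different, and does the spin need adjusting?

The difference comes from the shape of the wells, and the spin does not need adjusting. A V-bottom funnels cells into a single point, whereas a round bottom lets the same number settle over a wider area as a film that is hard to see. Untreated wells look the same, so the liposomes are not responsible. Ample cell counts, close replicates and matching scatter, viability and fluorescence show that the protocol is working.

Keep the current settings and remove the supernatant promptly after each spin, as though the pellet were visible. If you pipette, hold the tip against the side wall and leave about 20 µL behind. If you flick, use one smooth inversion and blot once before turning the plate upright, since a second flick can throw out loosened cells.

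It helps to add a photograph to the protocol, with a note that a faint film is normal in these plates. Anyone who prefers a visible pellet can use V-bottom plates, as your comparison shows that they give the same result.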